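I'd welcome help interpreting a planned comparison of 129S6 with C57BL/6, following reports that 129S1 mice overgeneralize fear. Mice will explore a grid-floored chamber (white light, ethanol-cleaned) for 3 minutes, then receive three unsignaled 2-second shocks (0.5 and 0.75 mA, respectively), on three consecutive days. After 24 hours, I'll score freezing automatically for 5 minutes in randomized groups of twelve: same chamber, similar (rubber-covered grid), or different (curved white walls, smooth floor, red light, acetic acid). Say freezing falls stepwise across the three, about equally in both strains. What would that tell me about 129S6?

My first thought is whether this protocol could make even an overgeneralizing mouse look normal. Three days of training give repeated chances to learn the chamber, and covering the grid removes a prominent cue, so the task might be easier than those used with 129S1. To hide a substantial deficit, though, the test chambers would have to be so distinct that neither evoked much fear, or freezing would have to be saturated everywhere. A stepwise fall argues against both. The similar chamber gives intermediate freezing, leaving room for a susceptible strain to score higher, and nine shocks is substantial training that could just as well encourage generalization. I think a masked large deficit is unlikely, although a subtle one could escape groups of twelve.

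I also notice the unequal shocks, which I read as 0.5 mA for 129S6 and 0.75 mA for C57BL/6. Stronger shocks tend to broaden fear, so this could flatter 129S6. That would matter most if the weaker shock left them with clearly less fear. If acquisition curves and freezing in the training chamber are comparable, as your outcome suggests, I am comparing generalization at roughly matched fear, which is a reasonable basis. The low activity of 129 mice could also be scored as freezing, but that would tend to make them look more generalizing, and the first three minutes before any shock will show its size.

I would take the result as evidence that 129S6 mice learn contextual fear and distinguish contexts about as well as C57BL/6, with no sign of marked overgeneralization at these shock levels and this 24-hour delay. I would report the strain-by-context interaction with its confidence interval. This suggests that the reported 129S1 trait is not shared across all 129 substrains, although claiming a direct difference between the two would require running 129S1 alongside them.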